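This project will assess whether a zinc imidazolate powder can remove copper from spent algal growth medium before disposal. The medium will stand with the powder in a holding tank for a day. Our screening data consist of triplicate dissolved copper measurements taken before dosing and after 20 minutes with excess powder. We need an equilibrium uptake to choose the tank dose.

We will base dosing on the late plateau, because a powder that transforms can release captured copper, making even reproducible early uptake too high. ZIF-8 in copper chloride can lose roughly a fifth to a quarter despite excess sorbent. Findings vary between laboratories, so we will check our medium directly. We will filter samples frequently for two hours, then at 6 and 24 hours, and plot copper to reveal any rebound. Once several successive late readings agree, we will calculate uptake as concentration decrease times volume divided by initial powder mass.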